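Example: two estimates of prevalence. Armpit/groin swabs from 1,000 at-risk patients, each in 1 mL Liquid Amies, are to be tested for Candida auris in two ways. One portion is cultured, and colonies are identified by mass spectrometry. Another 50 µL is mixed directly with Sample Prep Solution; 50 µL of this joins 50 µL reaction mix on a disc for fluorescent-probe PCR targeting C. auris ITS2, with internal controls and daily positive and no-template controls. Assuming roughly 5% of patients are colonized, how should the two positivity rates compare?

The swab collects live yeast, dead yeast and free DNA, and releases some of each into the Amies. Whatever stays on the skin or swab is lost to both methods. In the culture portion, only viable cells that grow, escape overgrowth and are picked for mass spectrometry reach the final count.

The PCR portion takes a twentieth of the liquid, and dilution in Sample Prep Solution means that only part of this reaches the disc. Unlysed cells withhold their DNA, so very scant specimens can be missed, while substantial inhibition should be flagged by the internal control. However, culture also samples only a fraction, and each lysed cell supplies many ITS2 copies. Dead cells, including those killed by antiseptic bathing, count too. These gains should roughly balance or slightly exceed the losses.

DNA from other skin organisms travels into the same reaction, raising the possibility of cross-reaction. With about 950 uncolonized patients, false signals in just 1% would lift positivity from 5% to about 6%. That would require both primers and the probe to bind a reasonably common organism. ITS2 in C. auris differs greatly from that of common skin yeasts and enough from the uncommon C. haemulonii group to permit specific detection, while bacteria lack this target. The daily controls do not test specificity, but cross-reaction is unlikely to contribute appreciably.

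The two rates should therefore be close, at around 5%, with PCR probably slightly higher. As a rough illustration, culture might find 45 to 50 positives and PCR 50 to 55, mostly in the same patients. The few PCR-only results should tend to have late Ct values and reflect sparse or nonviable C. auris, with an occasional culture-only result from sampling at very low loads.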